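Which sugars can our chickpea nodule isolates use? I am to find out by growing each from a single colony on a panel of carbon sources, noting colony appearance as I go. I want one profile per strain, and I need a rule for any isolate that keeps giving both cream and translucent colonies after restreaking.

One profile could blend two organisms. In soybean isolates, distinct bacteria can stay together despite streaking and nodule passage, so I'll suspect the same in chickpea.

I'll give a single colony five minutes of full-speed vortexing in buffered sodium deoxycholate, at a strength that leaves both types alive. That has separated partners in practice, though buffer alone might too. After growing dilution plates for at least a week, I'll replate both types and compare DNA fingerprints. Lines that keep their own appearance and clearly differ genetically will each get their own sugar panel.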